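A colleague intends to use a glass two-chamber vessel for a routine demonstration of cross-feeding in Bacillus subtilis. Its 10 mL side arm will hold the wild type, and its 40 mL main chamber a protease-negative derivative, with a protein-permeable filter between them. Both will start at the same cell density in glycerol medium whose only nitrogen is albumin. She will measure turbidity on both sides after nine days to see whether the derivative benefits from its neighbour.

Move the wild type into the main chamber. What needs counting is every cell in the connected liquid, using density multiplied by volume. Her plan gives 40 parts non-producer in 50, and exchanging the strains gives 10 in 50.

In permeable-insert cultures of this organism on albumin, the first proportion leaves both strains without measurable growth for nine days, whereas the second lets both grow. She should expect the same risk in glass, where two clear chambers would look misleadingly like an absence of cross-feeding. It is not settled whether such cultures are lost or just late.

Because the vessel is new and mixed cultures have behaved differently in different laboratories, she should also check its response. With a constant wild-type inoculum in the main chamber, she can replicate 0, 20, 50 and 80% non-producers at high and low albumin, alongside glutamate controls. Each run should reach its plateau, with clear vessels kept well beyond the wild-type-only plateau.

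I recommend approving the demonstration with 40 mL of wild type and 10 mL of the derivative.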